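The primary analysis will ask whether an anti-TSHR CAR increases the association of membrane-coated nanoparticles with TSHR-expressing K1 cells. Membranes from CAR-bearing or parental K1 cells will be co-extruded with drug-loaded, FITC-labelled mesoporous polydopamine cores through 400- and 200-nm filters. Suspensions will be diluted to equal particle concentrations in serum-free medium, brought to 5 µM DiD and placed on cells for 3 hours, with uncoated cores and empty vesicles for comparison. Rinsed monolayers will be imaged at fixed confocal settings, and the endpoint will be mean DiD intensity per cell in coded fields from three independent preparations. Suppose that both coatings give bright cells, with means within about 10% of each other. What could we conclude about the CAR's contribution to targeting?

Let's count what goes into a well. We bring the suspension to 5 µM DiD and put it on cells without removing unincorporated dye. That concentration, in serum-free medium, is an ordinary recipe for staining cells directly in about 20 minutes, and we allow nine times as long.

Could the particles soak up the dye first? One millilitre contains 5 nmol of DiD. If we assume roughly 10 µg of coating lipid per millilitre, we have about 13 nmol of lipid, or one dye molecule for every two or three lipids. Membrane labelling normally uses around one per hundred, so even ten times more coating would be heavily loaded. We should expect plenty of dye to remain as aggregates or loosely adsorbed material.

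Now we put the cells beside that. Roughly 200,000 cells with a few billion plasma membrane lipids each offer 1 to 2 nmol of lipid. Labelling that brightly, at 1%, takes only 0.01 to 0.02 nmol, which is under 1% of our dye. The particles would have to capture and retain almost everything, and rinsing will not remove DiD already in cell membranes.

There is also a biological reason for similar means: both coatings come from K1 cells and may adhere to K1, with three hours of uptake narrowing any early CAR advantage. We cannot assess that until the signal actually tracks particles.

We could therefore conclude essentially nothing about the CAR's contribution, because direct staining predicts similarly bright cells whether it works or not. The uncoated cores given DiD will probably produce bright cells too. We should label the membranes first, remove free dye by a density gradient or size exclusion, match fluorescence per particle, and carry a dye-only sample through the same cleanup. Core FITC offers a cross-check if polydopamine has not quenched it, and TSHR blocking or knockout would test specificity.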